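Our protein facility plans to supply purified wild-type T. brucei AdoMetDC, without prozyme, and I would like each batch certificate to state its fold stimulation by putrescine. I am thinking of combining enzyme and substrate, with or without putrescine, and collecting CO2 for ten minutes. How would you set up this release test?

Hold back the substrate. Split each batch into two portions of 20–40 µM enzyme in assay buffer, add 4 mM putrescine to one, and keep both at 37°C for 2 h. Then start short assays with substrate well below Km, and divide the stimulated rate by the basal rate.

That treatment reportedly brings the enzyme to full activity with putrescine without altering its basal rate. Your immediate test could therefore undersell a good batch, although by how much is unknown. Write the paired incubation into the release test and print its conditions on the certificate.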